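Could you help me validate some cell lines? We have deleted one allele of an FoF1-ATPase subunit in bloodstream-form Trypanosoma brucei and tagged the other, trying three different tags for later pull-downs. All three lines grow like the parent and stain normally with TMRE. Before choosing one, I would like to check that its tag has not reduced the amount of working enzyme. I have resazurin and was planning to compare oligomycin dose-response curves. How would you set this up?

Make carboxyatractyloside your main probe. It blocks the ADP/ATP carrier that feeds the ATPase. Spare enzyme keeps growth and TMRE normal, and even heavy depletion may shift oligomycin sensitivity only about twofold, whereas carrier inhibition can give tenfold or more. Titrate parent and tagged lines on one plate, reaching millimolar concentrations, and divide the parental EC50 by each line's EC50. Ratios beyond parental scatter flag a line for blue native and carrier immunoblots. The evidence is limited to subunit knockdowns, so include one as a positive control and blot your chosen line regardless.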